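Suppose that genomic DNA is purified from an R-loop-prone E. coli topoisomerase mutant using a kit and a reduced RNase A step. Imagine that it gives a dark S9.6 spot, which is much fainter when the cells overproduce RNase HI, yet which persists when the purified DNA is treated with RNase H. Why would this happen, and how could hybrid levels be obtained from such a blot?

Start with what the antibody binds. A spot contains hybrid signal H, signal R from double-stranded or folded RNA that escaped RNase A, and any other background B. Its intensity is H + R + B. RNase H in the tube removes H but leaves R, so the spot can stay dark.

R is especially large in cells lacking topoisomerases I and III without RNase HI overproduction. Why is unsettled: R-loops might generate structured rRNA fragments, or sick cells might carry more ordinary RNA into the extract. Either way, comparing mutant and rescued cells mixes changes in H and R.

RNase III removes R, leaving H + B. Adding RNase HI as well leaves B. The difference is therefore H.

A recommended implementation starts with two 300 ng aliquots per sample in RNase III buffer. Supply 2 U of RNase III to each and 0.8 μg of RNase HI to one, and incubate for 3 hours at 37°C. Extract with phenol/chloroform, precipitate with ethanol and blot equal amounts together. Use the difference within each pair to compare strains.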